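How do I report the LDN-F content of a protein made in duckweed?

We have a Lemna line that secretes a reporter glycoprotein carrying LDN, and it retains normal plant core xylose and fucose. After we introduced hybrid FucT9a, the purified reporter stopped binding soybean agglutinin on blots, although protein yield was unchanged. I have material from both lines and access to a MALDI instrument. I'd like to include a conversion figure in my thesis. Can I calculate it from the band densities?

Band densities only suggest that little accessible LDN remains. Binding disappears when fucose masks LDN, but also when an antenna has no GalNAc. In Nicotiana benthamiana, hybrid FucT9a can erase the signal while making limited LDN-F and substantial fucosylated terminal GlcNAc. The evidence is confined to one carrier in that host, so you need to measure the balance in duckweed.

1. Blot equal amounts from both lines with anti-LDN-F. Weak staining despite complete lectin loss points toward side products. Clear staining still gives no proportion, because minor motifs can stain well.

2. Release glycans from both samples with PNGase A, which tolerates plant core fucose, and label them with anthranilic acid.

3. Acquire negative-mode spectra before and after a combined β-N-acetylglucosaminidase and β-N-acetylhexosaminidase digest. Unfucosylated antennae are removed. LDN-F and fucosylated GlcNAc both remain, so resistance alone does not identify your target.

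4. Separate them by mass, which is the decisive step. Expect m/z ≈ 1030 + 203 × antennary HexNAc residues + 146 × fucoses + 132 × xyloses, counting core fucose among the fucoses. With core xylose and fucose, single LDN-F falls at 1860, and the product lacking GalNAc falls at 1657. A peak at 1714 may be LDN, two terminal GlcNAcs, or LDN-F without core fucose. Only the last of these should survive.

5. Divide each product's intensity by total glycan intensity after digestion, including trimmed cores. Verify that the parent line's antennae digest completely and that your samples rank as they do on the antibody blot.

In the thesis, give separate, semiquantitative shares for the two products, and note that fucosylated GlcNAc could contribute to binding by fucose-recognizing receptors. If the spectra fail, describe the material without a ratio. If LDN-F is scarce, try schistosome FucTD or FucTE, which give mostly LDN-F in N. benthamiana, and repeat the analysis.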